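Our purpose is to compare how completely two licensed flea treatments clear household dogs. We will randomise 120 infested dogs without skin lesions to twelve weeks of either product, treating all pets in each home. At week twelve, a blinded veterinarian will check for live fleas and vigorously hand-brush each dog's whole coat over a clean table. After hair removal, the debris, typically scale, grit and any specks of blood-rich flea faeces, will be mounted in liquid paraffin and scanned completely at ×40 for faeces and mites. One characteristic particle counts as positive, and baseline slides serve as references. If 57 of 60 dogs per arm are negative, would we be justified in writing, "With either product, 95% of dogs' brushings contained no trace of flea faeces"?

The proposed sentence concerns what the brushings contained, so it depends on what a negative slide can exclude. Randomisation, blinding and treatment of all household pets protect the comparison. Excluding skin lesions limits confusion with blood crusts, and scanning the whole preparation avoids missing particles through subsampling. Liquid paraffin should also preserve faecal pellets, since dried blood does not dissolve in it.

Recognition is the harder matter. Microscopy works well in an active infestation because fleas continually deposit fresh pellets with distinctive comma or coil shapes, and only one needs to survive intact. The baseline slides will show such material. After twelve weeks of effective treatment, however, any remaining faeces may be sparse, old and worn by grooming, then broken further by vigorous brushing. At ×40, small dark fragments could pass for grit. The one-particle threshold does not help, because that particle must still look characteristic.

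Those fragments would still contain blood, and could give a reddish-brown halo on damp white paper, but paraffin prevents that clue from appearing. Material clinging to the discarded hair also escapes examination. A dog could therefore be correctly scored negative while its brushings contained faeces. How often this would happen is unknown, and equal results in both arms would not reveal it.

This need not undermine the trial. Old residue does not establish continuing infestation, so a more sensitive blood test would not necessarily measure clearance better, and the live-flea examination addresses that question directly. It does mean that "no trace" claims more than was measured.

I would keep the procedure, report live-flea findings alongside it, and replace the sentence with: "In each arm, 57 of 60 dogs (95%; 95% confidence interval approximately 86–99%) had no morphologically identifiable flea faeces in brushed debris examined at ×40."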